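In cell-free assays, caspase-8 cuts gasdermin E only weakly in standard buffer but markedly better at pH 6.5. A single neutral buffer can therefore make a direct substrate look poor, even when every control works. Assay this pair at pH 6.5, with pH 7.4 as the reference.

Caspase-8 and caspase-3 cut at the same site, so fragment size cannot distinguish them. In melanoma cells given a compound that both acidifies them and activates STING signaling, pyroptosis depends on caspase-8 rather than caspase-3. Better cleavage at low pH likely contributes, although acidity also promotes upstream caspase-8 activation, which could matter more. At the dose below, lactic acid alone does not trigger pyroptosis in these cells.

This caspase-8 dependence holds for A375 cells treated with the compound DHN, so check before relying on it with other cells or stimuli. In cells that stay neutral, neutral buffer is appropriate and caspase-3 remains the established route.

Other protease–substrate pairs may not prefer acid. If yours cleaves weakly and your cells acidify, a pH comparison is the first thing to try. The assay amounts below are conventional starting points.

1. Prepare 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Adjust portions to pH 7.4, 7.0 and 6.5 at 37 °C.
2. At each pH, incubate 2 µM substrate with and without 100 nM enzyme, sampling at 0, 30 and 120 minutes.
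3. At pH 6.5, include a caspase-inhibitor control and a cleavage-site mutant, which is D270A for gasdermin E. Both should abolish the fragment.
4. Compare the fraction cleaved on one gel. If cleavage stays weak throughout, check enzyme activity, dose and time before considering an indirect route.
5. Measure intracellular pH under your stimulus, and deplete each candidate protease separately.
6. To test whether the cellular response needs acidity, workable treatments are 5 mM ammonium chloride alongside an acidifying stimulus, or 20 mM lactic acid alongside a non-acidifying one, such as the STING agonist cGAMP. If acidity is responsible, hydrochloric acid should mimic lactic acid, and sodium lactate should not. Changing cell pH also affects upstream signaling, so only the cell-free assay isolates the cleavage step.

By default, include pH 6.5 before calling cleavage weak or indirect, and state the pH with your conclusion.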